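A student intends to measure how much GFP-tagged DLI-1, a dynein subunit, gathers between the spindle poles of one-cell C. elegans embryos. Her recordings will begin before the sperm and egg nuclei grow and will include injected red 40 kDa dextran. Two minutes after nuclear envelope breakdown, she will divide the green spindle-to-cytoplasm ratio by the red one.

**How will her answer compare with the true enrichment?** It will be too low, because dextran also becomes concentrated in these embryos' spindle region after breakdown.

**What should she calculate?** She should divide spindle GFP by embryo GFP before nuclear growth, both corrected for background and bleaching. Separately, she should compare DLI-1's spindle-to-cytoplasm ratio with free GFP's.

**Could another injected tracer serve?** Polyethylene glycol comes first, although whether it mimics a passive protein remains open. She should image it with a free fluorescent protein and adopt it only if both ratios settle together near one.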